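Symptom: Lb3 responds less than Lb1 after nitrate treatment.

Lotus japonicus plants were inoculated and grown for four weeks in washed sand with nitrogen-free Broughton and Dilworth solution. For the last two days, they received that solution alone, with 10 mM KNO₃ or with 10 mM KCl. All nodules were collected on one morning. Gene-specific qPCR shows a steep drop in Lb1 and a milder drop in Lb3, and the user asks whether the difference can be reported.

Report each gene's fold change against the untreated plants, once the routine checks below are satisfied. The baseline needs no adjustment.

Comparisons between these genes become misleading when controls are fed a little nitrate, commonly 0.5 mM. That amount allows nodules to form but can lower leghemoglobin transcripts by around half, and unequally among genes, so the calculated responses shrink by different factors. Here the plants were raised on nitrogen-free solution and the controls stayed on it. There was no background nitrate to repress them.

Complete the analysis in the ordinary way.

1. Confirm that the assays distinguish Lb1 from Lb2. Their coding regions are almost identical, so one primer should lie in the 3′ untranslated region for Lb1 and one in the 5′ untranslated region for Lb2.
2. Verify that two reference genes, such as ubiquitin and eIF4A, hold steady across the three groups.
3. Convert Cq values to efficiency-corrected quantities, and divide each by the geometric mean of the reference quantities.
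4. Compare the KCl group with the untreated group. If they agree, added salt is an unlikely explanation for the decline.
5. Measure class 1 phytoglobin in the same cDNA. It should rise at this dose, which helps separate a nitrate response from general RNA loss.
6. For each gene, divide untreated expression by nitrate-treated expression, and give that fold repression with a confidence interval based on biological replicates. Keep the genes separate, because abundant Lb3 would dominate a total.

The shared harvest already accounts for the natural fall in Lb1 as nodules mature. A milder Lb3 response is expected, since that gene is less sensitive to nitrate. Present the result as a difference in transcript abundance after two days. Any claim about leghemoglobin protein or nitrogen fixation would need its own measurements.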